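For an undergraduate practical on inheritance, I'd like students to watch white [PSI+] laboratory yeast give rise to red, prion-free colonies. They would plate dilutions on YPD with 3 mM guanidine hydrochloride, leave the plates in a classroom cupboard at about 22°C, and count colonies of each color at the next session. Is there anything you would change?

Swap the cupboard for a 30°C incubator. At about 22°C, that dose inhibits even wild-type laboratory yeast on rich agar, so your students could have tiny colonies or none to count. At 30°C it cures prions while barely affecting growth. Have each pair plate the same dilutions on YPD with and without the drug, and include an ordinary wild-type strain on both to show normal growth. Incubate all the plates together at 30°C for about three days, then refrigerate the grown plates until the class counts them.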